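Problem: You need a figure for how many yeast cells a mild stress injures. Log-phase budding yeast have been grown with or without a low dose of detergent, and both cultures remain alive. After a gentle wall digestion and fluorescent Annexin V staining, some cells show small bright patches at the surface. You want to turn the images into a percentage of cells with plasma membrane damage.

The usual approach is to count every cell with a patch, but this overestimates damage because untreated yeast expose phosphatidylserine at bud scars. About half of growing cells have a scar. Subtracting the control fails if stress changes the share of mothers or wounds cells that already stain.

Remedy: Follow Annexin V with Calcofluor white, and image both channels through each cell. Reject patches on chitin rings, which are scars. Keep patches on chitin spots, because wounds also collect chitin. For treated and mock samples, report 100 × (cells with a patch outside scars) / (all cells scored). Tally lysed or uniformly stained cells separately. Evidence for the scar signal is limited, so check that your mock patches mostly lie on rings.

Confirmation: Dye uptake alone misses most wounds, apparently because calcium-dependent repair closes them quickly. Give undigested cells DAPI for 15 minutes with no addition, stress, 20 mM EGTA, or both. High uptake only with both supports wounding and resealing, although EGTA may itself sensitize cells.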